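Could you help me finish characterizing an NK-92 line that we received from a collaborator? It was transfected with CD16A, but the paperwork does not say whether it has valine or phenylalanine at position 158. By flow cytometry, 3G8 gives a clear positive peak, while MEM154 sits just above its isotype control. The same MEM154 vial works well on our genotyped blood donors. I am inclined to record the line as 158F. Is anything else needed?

Hold off on that label, because a V line can look exactly like yours. NK-92 transfectants can stain tens of times more dimly for CD16 than primary NK cells, and MEM154 can then be weak even on V. Low receptor density is the probable cause, though it has not been tested directly. Your donors show that the vial works on bright cells, and 3G8 shows that receptor is present. Neither shows that MEM154 could detect V on this line.

I would proceed in this order:

1. Record "CD16A-positive by 3G8; residue 158 undetermined."
2. Ask your collaborator for the verified construct sequence. Better still, amplify and sequence cDNA from the cells, covering residues 48 and 158. Include parental NK-92, which retains its own FCGR3A gene, and a reaction without reverse transcriptase to reveal DNA carryover.
3. Assign the variant from that sequence, even if it reads V and MEM154 stays faint.

If you also want staining evidence, run sequence-verified V and F transfectants alongside, matched for host, culture and approximate 3G8 signal. Use MEM154 only if they separate reproducibly.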